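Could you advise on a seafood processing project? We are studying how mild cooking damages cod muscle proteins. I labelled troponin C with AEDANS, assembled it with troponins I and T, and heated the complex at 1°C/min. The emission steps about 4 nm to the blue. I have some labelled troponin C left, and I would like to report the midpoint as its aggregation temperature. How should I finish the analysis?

Your dye sits on a subunit that is held noncovalently and can leave. Free troponin C will give AEDANS an environment of its own, possibly a bluer one. Myosin essential light chain can behave that way, although the evidence is limited and may not carry over to troponin.

Use your leftover stock first. Excite at 365 nm and compare its spectrum with that of the unheated complex, matching the buffer and free calcium. Then heat it alone at the same rate, following I450/I535. If it is bluer than the complex and shows no step, release could produce your signal without any burial in aggregates. If the spectra coincide, release alone cannot account for it.

Next, repeat the complex's ramp with an equal mass of αB-crystallin, checking by light scattering that aggregation is delayed. An unmoved dye midpoint argues against aggregation. Finally, cool aliquots from a chaperone-free ramp, spin at 140,000 g for 20 minutes and run the supernatants on gels. If troponin C also stays soluble while its partners pellet, report probable dissociation.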